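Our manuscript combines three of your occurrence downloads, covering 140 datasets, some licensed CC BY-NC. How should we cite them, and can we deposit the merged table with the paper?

Cite all three downloads in the reference list, each with its DOI if it has one, or otherwise the portal, access date and query. Credit the 140 datasets in a supplementary table giving each provider's recommended citation, DOI, licence and number of records used. Any that supply a large share of the data deserve a place in the main references too, since supplements are rarely indexed.

You can deposit the merged table, provided the other licences are CC0 or CC BY. CC BY-NC allows noncommercial redistribution with attribution, but you cannot relicense those rows more openly. Keep the dataset identifier, occurrenceID and licence on every row, describe your changes, and state that the original licences apply. Zenodo lets you choose CC BY-NC, whereas Dryad requires CC0 and so would not suit.

If the journal insists on an open licence, ask those providers for written permission, or deposit the unrestricted rows with identifiers and a script for retrieving the rest. Check with them too if the work is commercial.

For downloads from GBIF, you can also register a derived dataset, which gives one DOI crediting just the sources you retained. Build the citation table after your final filtering, as some of the 140 may have dropped out.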